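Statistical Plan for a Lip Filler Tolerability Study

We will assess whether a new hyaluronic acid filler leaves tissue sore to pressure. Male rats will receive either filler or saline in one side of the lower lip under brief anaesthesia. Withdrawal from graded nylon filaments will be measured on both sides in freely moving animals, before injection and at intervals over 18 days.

Animals will first learn to rear and keep eating a hand-held biscuit, giving access to the lip. Since responses while eating typically require some 16–32 g, the top filament will be 40 g instead of the customary 15 g.

Soreness will mean a drop from the injected side's baseline exceeding that with saline. Asymmetry is insufficient, because the opposite threshold can increase and imitate soreness. That behaviour is known only from limited nerve injury work, so we will track the uninjected side separately and verify that baselines fall within our range.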